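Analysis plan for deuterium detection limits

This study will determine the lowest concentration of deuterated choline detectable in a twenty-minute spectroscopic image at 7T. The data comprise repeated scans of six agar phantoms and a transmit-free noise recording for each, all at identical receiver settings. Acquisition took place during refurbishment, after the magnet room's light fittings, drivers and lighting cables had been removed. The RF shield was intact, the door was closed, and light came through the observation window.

Noise will be taken directly from the existing recordings. A reference with the lighting breaker off is needed where switched-off lighting could remain energised and interfere at the deuterium frequency. This room contained no lighting hardware, so that source is absent and no further reference is required.

We will inspect the noise spectra as usual, then calculate SNR as peak height divided by the standard deviation of identically processed noise. We will regress SNR on concentration and report the concentration giving an SNR of 3, with its confidence interval.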